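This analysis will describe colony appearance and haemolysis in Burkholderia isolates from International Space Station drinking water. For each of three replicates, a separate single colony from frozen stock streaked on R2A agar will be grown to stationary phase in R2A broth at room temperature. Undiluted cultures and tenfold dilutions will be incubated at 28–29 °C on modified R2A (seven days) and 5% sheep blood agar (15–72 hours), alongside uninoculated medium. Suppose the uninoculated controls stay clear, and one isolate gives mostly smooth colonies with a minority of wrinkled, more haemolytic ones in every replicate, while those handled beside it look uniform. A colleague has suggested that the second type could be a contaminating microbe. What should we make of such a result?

Picture a cell leaving your frozen stock. It lands on R2A, founds a colony, and its descendants go into broth, where they divide until nutrients run short and then wait, crowded and short of oxygen. Across roughly thirty or more generations, there is ample opportunity for mutation or phase switching. Burkholderia readily produces variants with altered surface polysaccharides and secreted products, and sticky, wrinkled forms can gain an advantage at the tube wall or air surface. Once plated, each founds a colony displaying that inherited state.

A contaminant has a harder journey. If it came from the medium or bench, it would need to enter this isolate's culture every time while missing the neighbouring isolates and uninoculated controls. If it lived in the frozen stock, which those controls can't test, it would need to ride along in three separately picked colonies and remain a minority each time. A tightly adhering companion could do that, but it is much less likely than variation within the isolate.

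On blood agar, the cell's surroundings also matter, because older or crowded colonies can clear more blood. However, both types share the same plates and incubation, so this is an unlikely explanation if well-separated colonies differ at the same reading. The wait in broth may change the proportion of wrinkled cells, so their frequency describes your cultures and needn't match that in the station's water.

I would report this as reproducible colony variation within that isolate, with a minority wrinkled, more haemolytic form, most likely arising by mutation or phase variation. To close your colleague's question, restreak both types and compare their recA sequences, or their genomes if you want strain identity and a candidate cause. Restreaking will also show whether the wrinkled form breeds true or reverts. The result alone doesn't show that spaceflight caused the variation or that the variant is more virulent.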